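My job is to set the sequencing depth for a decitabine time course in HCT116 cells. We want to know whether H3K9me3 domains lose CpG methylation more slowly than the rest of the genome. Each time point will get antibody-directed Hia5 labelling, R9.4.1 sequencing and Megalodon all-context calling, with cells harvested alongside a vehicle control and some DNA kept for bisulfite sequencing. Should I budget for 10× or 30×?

Drift in culture over the time course would be the usual concern, but every harvest has its own vehicle control.

I'm less comfortable that the regions being compared will differ in an added mark, read through the same signal as the quantity I want. Software can misinterpret one modification when another lies close by, probably because together they make an unfamiliar trace. More sampling won't remove a systematic misreading.

Here 6mA will pile up in the H3K9me3 domains, so their CpG calls will be worse than those elsewhere. I can't say whether they will read high or low. If the drug also changes the labelling, the error could vary with time, and I might buy 30× only to measure a false difference in rates more precisely.

So the caller comes before the budget. Megalodon's all-context model loses much of its CpG accuracy on adenine-methylated R9.4.1 reads, whereas Nanopolish holds up without modelling 6mA at all. I'll use Nanopolish, accepting log-likelihood ratios at or beyond ±1.5 and leaving intermediate calls out of the fractions. I'll call 6mA separately with nanoHiMe in windows of about 50 bp. With that settled, I'll request 30×, where genome-wide correlation with bisulfite should be about 0.9, against about 0.8 at 10×, and check signed differences inside and outside the domains.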